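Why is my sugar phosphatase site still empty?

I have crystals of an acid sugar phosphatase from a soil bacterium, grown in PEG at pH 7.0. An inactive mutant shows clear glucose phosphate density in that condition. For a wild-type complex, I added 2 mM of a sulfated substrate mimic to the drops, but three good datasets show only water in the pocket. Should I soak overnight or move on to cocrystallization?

Best answer: Check inhibition against pH before trying either. A charged mimic can lose about a hundredfold in potency over 2.5 pH units, and extra time cannot repair weak affinity. Your mutant only shows that the real substrate binds at pH 7.0. Phosphates can accept protons where sulfate esters stay ionized, so the mimic may need nearby carboxylates to be protonated instead.

Measure IC50 at fixed substrate concentration, from pH 7.0 to well past the activity optimum. If inhibition is competitive, compare Ki = IC50/(1 + [S]/Km), using each pH's own Km.

Keep growing crystals as you do now, then move them into fresh solution at the most inhibitory pH they survive. Use concentrated buffer, such as 0.6 M, so that carryover and ligand cannot shift the pH, and add inhibitor near its solubility limit. Try 10–25 minutes. Your cryoprotectant needs the same pH, buffer and inhibitor concentration, or the ligand may wash out. Then look for the whole molecule in an omit map.

The evidence for this approach is narrow, so let your own curves choose the pH.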